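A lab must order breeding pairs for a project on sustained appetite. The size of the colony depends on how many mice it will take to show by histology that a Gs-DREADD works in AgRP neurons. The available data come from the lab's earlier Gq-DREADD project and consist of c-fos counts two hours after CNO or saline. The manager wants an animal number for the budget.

Base the budget on a pilot measuring phosphorylated CREB (pCREB). Gs raises cAMP, which drives CREB phosphorylation, but in AgRP neurons c-fos need not follow, even when feeding increases for days. Gq produces the reverse staining pattern, so its effect size cannot transfer.

Measure each mouse's percentage of pCREB-positive AgRP cells, estimating the CNO-minus-saline difference Δ and between-mouse standard deviation σ. The difference has standard error σ√(2/n), so 80% power at two-sided α = 0.05 needs approximately 16(σ/Δ)² + 1 mice per group. Existing evidence is sparse, so pilot c-fos too.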